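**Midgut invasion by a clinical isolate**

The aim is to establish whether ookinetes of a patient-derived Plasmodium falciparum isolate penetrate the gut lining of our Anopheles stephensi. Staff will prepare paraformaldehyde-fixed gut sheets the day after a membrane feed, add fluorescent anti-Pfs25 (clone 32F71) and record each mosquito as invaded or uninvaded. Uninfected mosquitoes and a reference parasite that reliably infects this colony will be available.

1. Never record a dark sheet as uninvaded without validation. This antibody leaves infected, paraformaldehyde-fixed sheets looking uninfected, for unsettled reasons. Only one strain and protocol underlie that finding, so test yours.
2. Stain reference-infected and uninfected guts identically at 24–32 hours, because negative controls alone cannot expose missed parasites.
3. Reserve infected mosquitoes until day 10. Abundant oocysts show that dark sheets were false negatives. If neither shows parasites, feed again.
4. Score the isolate in Giemsa-stained serial sections of entire guts until the stain demonstrably picks out ookinetes inside the epithelium.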